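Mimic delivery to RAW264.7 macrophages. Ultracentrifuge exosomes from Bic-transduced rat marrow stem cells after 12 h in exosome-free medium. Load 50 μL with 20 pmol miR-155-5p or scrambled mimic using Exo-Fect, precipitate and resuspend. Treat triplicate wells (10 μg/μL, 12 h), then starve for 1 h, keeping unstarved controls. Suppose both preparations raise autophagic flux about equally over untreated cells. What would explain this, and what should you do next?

I first need to ask what the two preparations share. Bic is the host gene for miR-155, so exosomes from these transduced cells should be enriched in it before I load anything. My scrambled control therefore probably delivers miR-155-5p too, and I am comparing some miR-155 with more.

Could that background be enough? The 20 pmol of mimic is about 10¹³ molecules and probably far exceeds the native cargo, although only part will be loaded and reach the cytoplasm. But the native cargo need only bring the response near its ceiling. At the stated 10 μg/μL, assuming roughly 10⁹ vesicles per microgram and 0.1 to 1 copy per vesicle, I get a rough estimate of 2 to 20 nM. That could be active, so I can't dismiss it.

That dose also raises a second possibility. At 10 mg/mL, vesicle material and carried-over Exo-Fect could stress macrophages or load their lysosomes enough to alter autophagy regardless of sequence. Untreated cells control for neither. I would check whether μg/mL was intended, since that would cut my estimate a thousandfold and make native miR-155 a much weaker explanation.

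I read the equal rise as an effect of the shared carrier, with its own miR-155-5p the first suspect at the stated dose. It doesn't show that miR-155 is inactive or that the mimic worked. Next I would measure miR-155-5p by calibrated qPCR in unloaded and loaded exosomes, then repeat the comparison over a lower dose range using exosomes from empty-vector or miR-155-deficient cells. I would include unloaded exosomes, a vesicle-free Exo-Fect preparation, and Bic exosomes with a miR-155 inhibitor, measuring target repression and LC3-II with and without bafilomycin. If the inhibitor removes the rise and the mimic beats scrambled in the clean carrier, native cargo masked the effect. If the rise persists without miR-155, the vesicles or reagent caused it.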